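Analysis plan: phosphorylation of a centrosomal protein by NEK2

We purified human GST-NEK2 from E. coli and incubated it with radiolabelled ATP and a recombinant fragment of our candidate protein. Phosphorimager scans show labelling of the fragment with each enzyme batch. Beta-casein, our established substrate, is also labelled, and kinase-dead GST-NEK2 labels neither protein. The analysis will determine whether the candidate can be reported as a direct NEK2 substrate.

Every active enzyme sample so far carries GST. A fusion preparation can label a protein that the untagged kinase does not, while treating its usual substrate normally. Casein therefore shows only that the enzyme works, and the dead mutant would lose genuine and tag-enabled activity alike.

We will split one batch, cleave half, remove free GST and protease, and mock-treat the remainder. After checking cleavage and integrity on a stained gel, we will assay both halves and His-tagged NEK2 on both substrates, matching molarity, time and exposure. Within the linear range of an enzyme titration, we will calculate for each form:

R = (candidate signal − background) / (casein signal − background).

Similar ratios, with the mutant inactive, will support direct phosphorylation in vitro, reported with its relative efficiency. Loss of candidate labelling alone will be reported as activity dependent on the tagged preparation, within our detection limit. Loss of both signals will prompt a check for enzyme damage. Until then, drafts will credit the GST-NEK2 preparation and describe tag independence as untested.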